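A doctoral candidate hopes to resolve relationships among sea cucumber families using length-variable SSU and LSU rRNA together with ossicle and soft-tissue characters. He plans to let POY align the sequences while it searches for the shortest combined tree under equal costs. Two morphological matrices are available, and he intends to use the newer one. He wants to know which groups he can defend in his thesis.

Question 1. Why might one search be insufficient?

Answer. In chelicerates, exchanging morphological matrices under direct optimization can change the implied rRNA alignment and eliminate a molecular clade. The likely explanation is that bases realign in morphology's favor. Sea cucumbers lie outside that evidence, so it gives him a reason to check.

Question 2. What alternative should he prepare?

Answer. He should align by secondary structure, confirm stems through compensatory substitutions, and hold confident sites fixed as prealigned data. Only ambiguous regions, each loaded separately, remain open to optimization. In chelicerates, the full protocol runs faster and varies less between matrices at equal costs, although better accuracy is not established.

Question 3. How should he decide what to defend?

Answer. He should run four combined searches, pairing each matrix with constrained and unconstrained sequences, to see whether constraints steady his own results. Tree length cannot choose between the approaches, because freer alignment is cheaper. He should defend groups that persist across matrices and present those that change as open questions.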